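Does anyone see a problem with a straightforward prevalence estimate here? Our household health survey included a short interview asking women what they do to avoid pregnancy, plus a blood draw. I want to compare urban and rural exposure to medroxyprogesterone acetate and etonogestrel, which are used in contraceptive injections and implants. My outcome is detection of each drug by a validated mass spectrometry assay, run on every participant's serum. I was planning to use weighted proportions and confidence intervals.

Your plan is fine. For each drug, sum the weights of women with a positive result and divide by the summed weights of all women tested. Do this separately for urban and rural residents, then estimate the difference with an interval that accounts for clustering and stratification.

There would be a concern if your outcome came from the interview. Women answering an open question can leave out even implants and injections, and asking about each by name can double their reported use in some settings. The modern use recovered can rival the traditional use recovered when every method counts, and tends to exceed it when women are classified by their most effective method. Not all research agrees, so check that with a local pilot if you later need interview-based estimates.

You assayed everyone, though, so a woman's answer determined neither whether she was tested nor her result. You need no extra prompts or reporting correction. State the detection limits and describe the outcome as detectable exposure, since a drug can linger beyond its period of reliable protection.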